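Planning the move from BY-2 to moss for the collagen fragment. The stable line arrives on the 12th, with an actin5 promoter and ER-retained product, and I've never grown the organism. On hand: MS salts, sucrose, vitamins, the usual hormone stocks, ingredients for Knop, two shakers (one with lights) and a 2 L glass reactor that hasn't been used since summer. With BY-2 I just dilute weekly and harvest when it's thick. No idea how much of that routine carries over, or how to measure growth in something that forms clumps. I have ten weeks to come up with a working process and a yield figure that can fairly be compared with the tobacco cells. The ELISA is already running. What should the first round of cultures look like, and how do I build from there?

Keep the weekly rhythm, but blend the moss at each transfer and maintain it in light without hormones or sugar. With actin5, 1% sucrose or glucose can cost most of the product over two to three weeks, even if the first week looks fine. On arrival, make backup plates and start liquid cultures in Knop with microelements, pH 5.8, at 23 to 25 °C and 120 rpm, with 16 hours of light. You will need a sterilisable homogeniser, used for about 30 to 60 seconds weekly.

Allow three weeks for bulking, and meanwhile clean the reactor, arrange lighting and do a sterile trial run. In weeks four and five, compare Knop, Knop with 5 mM ammonium tartrate, and Knop with 10 µM NAA. This auxin can raise actin5-driven production, though it needs testing with your protein. Use triplicate flasks starting at 0.1 g dry weight per litre. Twice weekly, assay product and measure growth by filtering and drying to constant weight, harvesting whole spare flasks if clumps prevent even sampling.

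Use weeks six and seven to repeat the best condition and run the reactor at about 0.3 vvm with gentle stirring. Keep the last three for confirmation alongside BY-2, with flasks as your fallback.

Extract tissue for the ELISA, since the product is retained, and check spike recovery in both species' extracts. Compare each at its best harvest day, reporting mg per g dry weight, mg per litre and mg per litre per day. The last is the fairest single figure because it accounts for the slower growth of moss.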